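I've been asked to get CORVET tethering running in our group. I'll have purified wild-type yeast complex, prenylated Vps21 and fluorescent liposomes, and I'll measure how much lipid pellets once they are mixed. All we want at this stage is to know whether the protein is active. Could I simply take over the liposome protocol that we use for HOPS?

I shouldn't, because a blank would tell me very little. HOPS tolerates membranes that CORVET barely tethers. CORVET needs both high PI3P and the right surrounding lipids, so good protein can look dead on a low-PI3P HOPS mix.

My order list, in mol%, is therefore 10 PI3P, 37.6 PC, 18 PE, 4.4 PS and 2 PA (those last four all dilinoleoyl), plus 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE. I can't cut corners here, since palmitoyl-oleoyl lipids or bare dilinoleoyl PC/PE fail even with abundant PI3P.

I'll make 100 nm liposomes with one GTP-loaded Vps21 per 1,000 lipids, then give 0.17 mM lipid and 100 nM CORVET 10 minutes at 27 °C. The pellet signal has to exceed both buffer-only and Vps21-free controls.

CORVET might be recognising PI3P itself, or it might just need a strongly negative, loosely packed surface. I don't have to settle that, as the recipe works in either case. I'll make the full 10 mol% mixture first.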